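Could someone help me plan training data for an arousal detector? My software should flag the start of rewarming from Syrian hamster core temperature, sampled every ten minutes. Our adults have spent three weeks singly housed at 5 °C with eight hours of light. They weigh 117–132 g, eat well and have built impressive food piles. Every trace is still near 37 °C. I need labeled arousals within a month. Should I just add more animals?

Extra animals would probably give you extra flat traces. Well-fed Syrians typically need around three months of winter conditions, because food supply strongly governs when they hibernate.

Yours already have the acclimation that sustained cycling seems to require, and they sit within the preferred 115–135 g. Once your approval explicitly covers food restriction in the cold, remove those piles without destroying the nests. Feed 10 g the first day, 5 g the next and 3 g daily from then on, leaving water available. Torpor should appear roughly ten days after you start, giving you the first few cycles before your deadline. Label only spontaneous rewarming from deep torpor as an arousal.

Treat the timing as provisional, since it rests on one laboratory. The ration might mean chow or sunflower seeds, so pilot one and track weight, onset and arousals.

Hamsters that fail to rewarm can die. Agree on weight-loss and bout-length limits for intervention, watch their breathing for five minutes daily, and contact your vet immediately if you see none.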